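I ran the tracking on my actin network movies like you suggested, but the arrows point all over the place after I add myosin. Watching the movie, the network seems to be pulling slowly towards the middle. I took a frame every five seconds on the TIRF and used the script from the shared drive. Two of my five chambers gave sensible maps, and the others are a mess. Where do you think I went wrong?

My best bet is that the network moves too little between frames. Assuming the script does PIV on consecutive images, slow contraction may shift things by only a fraction of a pixel, so noise sets the arrow directions. Your two good chambers may simply have contracted faster.

To check, draw a line through the contraction centre in Fiji and make a kymograph for one good and one bad chamber. If the streaks show less than about a pixel per frame, rerun comparing images 5 to 10 frames apart, aiming for 3 to 5 pixels of movement. Start with 32 pixel windows and 50% overlap, since the script may still have someone else's settings.

If the streaks are faint or fade, suspect poor contrast or bleaching. Subtract the background, try 64 pixel windows and mask empty areas, which always give random arrows. If they break up between frames, myosin is probably rearranging filaments or lifting them out of the TIRF field. That needs new movies at one frame per second, with about 0.25% methylcellulose to keep the network down. If all the streaks jiggle together, register the stack on something stuck to the glass.

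Should the maps stay messy, the kymograph slopes will still give you contraction speeds. Next time, adding a few percent of brightly labelled filaments gives the tracking clearer features to follow.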